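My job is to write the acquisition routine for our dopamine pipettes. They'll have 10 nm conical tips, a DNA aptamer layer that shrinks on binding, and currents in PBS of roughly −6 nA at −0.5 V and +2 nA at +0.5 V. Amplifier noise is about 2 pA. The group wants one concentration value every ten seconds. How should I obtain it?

Small currents make me think of noise, but 2 pA is only a thousandth of even the lesser one.

More important is that binding alters two things at once, and I only see their combined result. If one contribution changes sign with the setting and the other doesn't, sensitivity can be good at one setting and nearly zero at the opposite one.

Shrinkage crowds the charge, enlarging the negative current and diminishing the positive one. It probably also hampers ion diffusion, diminishing both. A routine built on the −6 nA signal could therefore report steady dopamine while the concentration changes.

I'll take the value from the low-current branch, where the effects add. Every ten seconds the routine will save a full sweep and calculate fractional change from blank at +0.5 V. A 10% fall would be 200 pA, comfortably measurable. I'll convert that fall to concentration with standards read at the same positive voltage, flagging anything on their plateau.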